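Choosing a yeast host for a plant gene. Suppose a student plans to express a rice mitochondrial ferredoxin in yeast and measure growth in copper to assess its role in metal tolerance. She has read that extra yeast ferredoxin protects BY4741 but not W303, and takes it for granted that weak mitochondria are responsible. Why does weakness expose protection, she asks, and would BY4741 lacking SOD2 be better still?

The SOD2 deletion is the danger: it makes extra yeast ferredoxin increase copper sensitivity. Rescue in BY4741 depends on defective Hap1, and restoring HAP1 suppresses it. Mitochondrial weakness is a plausible reason, though Hap1 might instead move expression or copper tolerance beyond what the assay resolves. The rice protein may behave differently, so compare it with empty vector in both backgrounds under moderate inhibition. Before dismissing it, try partial loss of function in rice, the approach that exposes yeast ferredoxin's role in W303. Start with both yeasts, leaving SOD2 intact.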